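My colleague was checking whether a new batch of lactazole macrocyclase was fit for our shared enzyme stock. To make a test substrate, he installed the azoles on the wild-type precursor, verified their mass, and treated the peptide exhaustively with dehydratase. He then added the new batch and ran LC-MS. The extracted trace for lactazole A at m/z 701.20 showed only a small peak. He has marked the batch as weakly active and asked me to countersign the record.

I would hold off signing, because that trace probably follows a minor product. His substrate was dehydrated with no macrocyclase in the tube. Preinstalled azoles do not stop the dehydratase at the native four serines, and given time it converts all five. A perfectly good macrocyclase will then make mostly Dha4-lactazole, which is 18 Da lighter than lactazole A and falls outside his window.

The most useful action is to reopen the existing file and extract the doubly charged ion at m/z 692.20. He should display it beside 701.20 and 710.21, using windows of about 0.1 m/z.

He should then complete the assessment as follows.

1. Measure leftover linear substrate. Each azole removes 20.026 Da and each dehydration removes 18.011 Da. A drop of about 90 Da from the azole intermediate indicates five dehydrations, compared with 72 Da for the native pattern.
2. Derive the expected neutral product from that measurement by subtracting the leader amide and a further 18.011 Da.
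3. Extract the leader amide, which reports cyclization whichever macrocycle forms. Look for unconsumed intermediates within about 100 m/z of the quadruply charged precursor.
4. Use MS/MS to locate the additional dehydration.
5. Retest the batch with all enzymes present from the outset, each at 1–2 µM. Include 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, and incubate overnight at 25 °C. Match the product's retention and fragmentation to authentic material.

Simply moving the macrocyclase into the dehydration step would mislead him again. With azoles already installed, that schedule mainly gives a product 18 Da heavy, probably because the ring closes before one slow serine reacts. This kinetic explanation is inferred from endpoints, but his decision does not depend on it. Substrate consumption, leader release and a strong macrocycle signal would show that the batch works.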